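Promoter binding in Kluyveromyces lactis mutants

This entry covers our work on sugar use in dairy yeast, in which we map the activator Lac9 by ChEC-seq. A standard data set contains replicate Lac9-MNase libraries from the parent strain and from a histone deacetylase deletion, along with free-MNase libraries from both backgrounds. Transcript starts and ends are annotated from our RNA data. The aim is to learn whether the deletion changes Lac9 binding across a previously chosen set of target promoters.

1. Compare fusion and free-MNase levels between backgrounds by western blot, and superimpose the depth-scaled control tracks. This step matters most, because the deletion can change the control's expression and its access to DNA. Dividing by a control that has risen k-fold lowers log2 enrichment by log2(k) with no change in binding. If the blots or tracks differ, continue below.

2. Confirm that transcription end sites are accessible, unbound by Lac9, and not selectively opened or closed by the deletion. They can then report background cutting at each library's own enzyme dose. If any condition fails, this procedure does not apply.

3. For every gene, total the signal in the 500 bp upstream of the transcript start (U) and the 500 bp centered on the transcript end (T). Follow the strand, and take both from one library so that they share a digestion.

4. Convert to counts per million so that replicates are comparable, and average those that agree.

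5. Drop genes whose T lies below the level at which replicate ratios become erratic, because small denominators magnify noise.

6. Calculate E = log2(U/T) per strain and D = E(deletion) − E(parent). These describe enrichment over internal background and its change, rather than absolute occupancy.

7. Show E for free MNase as a separate negative control. Dividing by it or subtracting it would bring its changes back into the result. Expect low, similar values, well below the parental fusion. If the control moves as far as Lac9 does, make no binding claim.

8. Compare E between backgrounds over the target set with a Wilcoxon rank-sum test, since single-gene calls have not been validated.

9. Rerun without end windows that overlap a neighbor's bound promoter, because real binding there inflates T.

10. Verify key findings by ChIP. Support for this ratio is slim and comes from Mediator in baker's yeast. Small changes and losses of weakly cutting fusions can be missed, and less signal from a less abundant fusion remains ambiguous.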